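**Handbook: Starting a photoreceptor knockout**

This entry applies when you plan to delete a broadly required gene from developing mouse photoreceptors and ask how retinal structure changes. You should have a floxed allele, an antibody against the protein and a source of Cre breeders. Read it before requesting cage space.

1. **Identify the construct.** "Crx-Cre" names two lines. In mice lacking HSP90α, HSP90β deletion with the 12-kb line causes retinal whorls and impaired growth. The 219-kb BAC line maintains growth and early layering, but most outer segments fail to form.
2. **Default to BAC-Crx-Cre.** Although that contrast isn't established for other genes, the 12-kb line also recombines in pigment epithelium, complicating any claim about photoreceptors.
3. **Stain retinal sections.** Inner retinal protein can conceal deletion on whole-retina blots. Accept the knockout once sections show that photoreceptors have lost the protein.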